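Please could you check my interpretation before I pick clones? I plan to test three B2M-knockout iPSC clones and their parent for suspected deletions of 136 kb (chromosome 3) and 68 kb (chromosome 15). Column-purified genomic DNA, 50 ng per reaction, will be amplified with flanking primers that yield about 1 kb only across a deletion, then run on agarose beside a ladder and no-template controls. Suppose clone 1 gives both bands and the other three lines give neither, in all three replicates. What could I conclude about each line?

The assay depends on a deletion bringing distant primers together. Intact alleles of 68 or 136 kb cannot amplify, so a blank lane is expected from both an intact locus and a failed reaction.

The handling steps therefore deserve a look. Silica columns shear DNA, but typically to tens of kilobases, which leaves a 1 kb target intact. Residual guanidine, ethanol or elution-buffer EDTA can inhibit polymerase, and co-purified RNA can inflate the measured concentration. However, 50 ng represents roughly 7,500 diploid genomes, so even a tenfold shortfall leaves ample template. Clone 1 shows that the primers, polymerase, gel and stain work. A false negative would need near-complete failure of a particular extract, which is unlikely with routine column preparations. Any ordinary 1 kb amplicon would confirm this cheaply.

The primers could also misprime, but such products should appear in the nearly identical parent and siblings. Contaminated reagents should likewise affect other lanes and the no-template controls. Two bands of the predicted sizes confined to one clone are hard to explain that way.

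Finally, PCR reports the presence of a junction without measuring its share of the DNA. One deleted allele, two deleted alleles or a substantial subpopulation could all give a similar band, which limits the description of clone 1 without changing its classification.

The reasonable conclusion is that clone 1 carries both deletion junctions, with zygosity and mosaicism undetermined, while clones 2 and 3 and the parent have no detectable copy of either. The deletions probably arose during editing or cloning, or came from a very rare parental cell. Sequencing the bands would confirm the breakpoints. Clones 2 and 3 are the ones to take forward on this evidence, bearing in mind that the test covers only these two junctions.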